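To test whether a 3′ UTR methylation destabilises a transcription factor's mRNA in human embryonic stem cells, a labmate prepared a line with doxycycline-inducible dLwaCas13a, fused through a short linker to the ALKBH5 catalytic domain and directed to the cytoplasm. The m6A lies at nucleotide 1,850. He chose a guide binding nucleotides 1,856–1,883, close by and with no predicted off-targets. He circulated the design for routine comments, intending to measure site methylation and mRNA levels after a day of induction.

His guide is close, but it misses the base it needs to cover. With this compact fusion, even a few nucleotides of separation can prevent demethylation. Neither ALKBH5's preference for unpaired RNA nor the longer reach of other Cas13 editors is a safe basis for placement.

He should make the spacer the reverse complement of nucleotides 1,836–1,863, after checking that this 28-nt window is unique. One or two other windows containing 1,850 are worth comparing, because the ideal position within the spacer is unsettled. The evidence for a sharp cutoff comes from a single site, so running his current guide as a likely negative control will be informative.

He can then choose the guide giving the greatest rise in SELECT ligation-qPCR product, normalised to an unmethylated position on the same mRNA and to uninduced cells. Removal will probably be partial. Before crediting any change in stability to methyl loss, he needs a non-targeting control and the same guide with the inactive H204A fusion, since covering the site may itself block reader binding.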